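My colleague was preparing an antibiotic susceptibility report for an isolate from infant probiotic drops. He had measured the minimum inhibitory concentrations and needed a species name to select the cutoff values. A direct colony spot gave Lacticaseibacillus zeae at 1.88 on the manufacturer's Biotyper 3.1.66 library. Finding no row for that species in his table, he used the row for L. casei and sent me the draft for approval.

Most people would also reach for L. casei, the nearest relative, assuming that L. rhamnosus has too many library entries to be missed. Yet with this preparation and library, a probiotic L. zeae call at 1.7–2.0 most likely represents L. rhamnosus. His cutoffs, and therefore his verdicts, could be wrong.

He should first run an L. rhamnosus PCR that excludes L. zeae and L. casei, and confirm any positive independently. The pattern is too thinly documented to justify renaming without testing. Once the species is settled, he can reread his existing measurements against the proper row.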